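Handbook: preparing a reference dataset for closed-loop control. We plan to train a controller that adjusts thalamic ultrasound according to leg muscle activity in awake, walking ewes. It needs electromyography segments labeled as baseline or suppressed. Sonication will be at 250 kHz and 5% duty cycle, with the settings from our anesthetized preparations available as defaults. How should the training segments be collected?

The usual approach keeps the anesthesia intensity, but this disturbs most awake ewes, so the controller could learn sudden movements as "suppression."

1. Give each ewe a ten-second test sonication, because tolerance differs between animals.
2. Reduce the intensity and retest until head shaking and abrupt movement stop, so that reactions stay out of the labels. Anticipate about 5 W/cm² in situ pulse-average intensity, occasionally much less.
3. Collect training segments at her final setting, because suppression is still detectable at tolerated doses, and cap her controller there.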